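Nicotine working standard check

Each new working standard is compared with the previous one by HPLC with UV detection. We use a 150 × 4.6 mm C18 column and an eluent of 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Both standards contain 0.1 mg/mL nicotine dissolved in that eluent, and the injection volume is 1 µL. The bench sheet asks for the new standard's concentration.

1. Keep the conditions as written. With so little hexafluorophosphate, even 1 µL of nicotine in methanol can give distorted peaks that vary between runs. These standards are dissolved in eluent, so there is no solvent mismatch and no reason to add salt or inject less.
2. Run the normal suitability replicates, because the comparison requires repeatable areas.
3. Inject both standards and integrate as usual. Multiply the previous concentration by the ratio of new to previous mean area, since response is proportional to concentration within the linear range.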